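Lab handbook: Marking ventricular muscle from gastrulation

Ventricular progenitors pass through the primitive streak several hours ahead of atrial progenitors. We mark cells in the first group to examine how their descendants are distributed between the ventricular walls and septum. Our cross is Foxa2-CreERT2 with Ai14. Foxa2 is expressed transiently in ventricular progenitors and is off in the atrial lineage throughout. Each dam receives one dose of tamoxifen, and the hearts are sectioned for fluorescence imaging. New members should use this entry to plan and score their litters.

A single early pulse can mislead with a shared driver such as T, because lingering drug reaches later cells that express more Cre. Atrial progenitors do not express our driver, so leftover tamoxifen has no Cre to activate in them. An ordinary pulse and chase is appropriate.

1. Pair mice for two hours and count this as E0, because tight timing reduces variation in stage.
2. Gavage once with about 0.08 mg/g at E6 plus 21 hours, so that the drug is active while ventricular progenitors contain Cre.
3. Include an oil-only litter to reveal any recombination without drug.
4. Collect at E12.5, when the chambers are distinct enough to score and the unlabelled atria can be seen.
5. Counterstain for myocardium and outline the ventricles, since outflow tract, endoderm and axial mesoderm can also carry label.
6. Divide labelled by total myocardial area in each wall and the septum, which allows for their different sizes.
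7. Breed spare litters, because some hearts will be blank. Coverage of around a tenth is normal and does not measure the lineage's full contribution.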